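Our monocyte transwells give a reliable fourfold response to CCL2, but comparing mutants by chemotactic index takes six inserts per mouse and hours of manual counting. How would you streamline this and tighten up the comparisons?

I would mix mutant and wild-type cells in the same insert and count by flow, so that every well has its own control.

Use CD45.1/CD45.2 or two CellTrace dyes, swapping dyes between experiments. Load about 200,000 cells at 1:1 on 5 µm inserts, keeping your current dose and timing. Duplicates with and without CCL2 need four inserts per pair. Collect the lower chamber with cold EDTA, add counting beads, and run an input sample too.

Report percent of input migrated and the mutant to wild-type ratio corrected for input, with mice as replicates. Compare basal and CCL2-stimulated migration separately. Chemotactic index magnifies noise in the small background count and can hide a general motility defect, since a mutant that halves both counts still responds fourfold.

For many mutants, or if secreted factors could mask a defect, run purified monocytes separately in 96-well chemotaxis plates and read with CellTiter-Glo against a cell standard curve.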